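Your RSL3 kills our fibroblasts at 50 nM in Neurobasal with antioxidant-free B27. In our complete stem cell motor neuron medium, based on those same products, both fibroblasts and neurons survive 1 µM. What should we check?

Most likely, something added to the complete medium is blocking ferroptosis. Your fibroblasts show that the RSL3 is active and that protection follows the medium.

1. Check first for 2-mercaptoethanol, often present near 0.1 mM in motor neuron media. It can mask RSL3 killing even with antioxidant-free B27, although RSL3 inhibits GPX4 downstream of cysteine supply. This varies between cultures, so confirm it with the test below. Look also for other thiols, such as N-acetylcysteine or monothioglycerol. All can usually be omitted during treatment.
2. Look for retinoic acid and ascorbate. Retinoids can suppress lipid peroxidation, while ascorbate can protect or sensitize depending on dose. Try leaving them out for the assay.
3. Check for serum, serum replacement, extra albumin or N2, which can add vitamin E or selenium, or bind drug. Confirm too that this bottle was actually made with antioxidant-free B27.

The quickest test is one plate of fibroblasts at equal density. Add each extra ingredient individually, including small molecules and growth factors, to the simple medium at its usual concentration. Treat with 200 nM RSL3 for 24 hours, including both original media, vehicle and 1 µM ferrostatin-1 rescue controls. If no single ingredient protects, remove them in groups from the complete medium.

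Once you have the culprit, wash the neurons gently into medium without it, keep their neurotrophic factors, and titrate RSL3 from below 1 nM to 3 µM, making the dilutions in that same medium. Alternatively, dose in the simple medium plus BDNF and GDNF. Either way, check that vehicle-treated neurons stay healthy.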